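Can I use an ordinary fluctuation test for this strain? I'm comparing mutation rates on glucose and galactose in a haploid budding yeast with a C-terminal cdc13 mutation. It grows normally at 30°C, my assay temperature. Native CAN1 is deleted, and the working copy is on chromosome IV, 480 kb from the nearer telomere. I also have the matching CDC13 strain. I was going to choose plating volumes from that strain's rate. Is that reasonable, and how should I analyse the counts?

Yes, plan around the CDC13 rate and run the ordinary test. Capping mutants cause surprises when the reporter is within several tens of kilobases of a chromosome end. There, a minority of cells can expose it as hypermutable single-stranded DNA and raise its rate severalfold while the culture grows normally. That effect fades by roughly 90 kb. The exact boundary may vary with allele and arm, but your reporter is 480 kb in, far outside that range.

Here is how I would proceed.

1. Keep both strains at 23°C and streak for single colonies.

2. Start at least twelve independent cultures for each strain and sugar. Use inocula small enough that they are unlikely to contain an existing resistant cell. Add cultures if you care about differences of twofold or less.

3. Grow them at 30°C to similar final cell numbers. The galactose cultures may take longer, so harvest by density.

4. Plate a known volume on canavanine medium lacking arginine, choosing the volume from your CDC13 rate. Plate dilutions on nonselective medium for viable counts. Use the same plate recipes for all groups and incubate at 23°C.

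5. For each culture, calculate the final viable cell number N and the mutant frequency f, correcting for dilution and the fraction plated. Solve μ = f/ln(Nμ) numerically for the rate μ.

6. Compare the median rates with 95% confidence intervals. Avoid averaging raw frequencies, because one early mutation can produce a jackpot that dominates the mean.

Read the comparison within each strain as the effect of carbon source on mutation at that locus. Your matched strain will show whether the response depends on genotype. You have no need to build a series of reporter positions or test for single-strand exposure to answer this question.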